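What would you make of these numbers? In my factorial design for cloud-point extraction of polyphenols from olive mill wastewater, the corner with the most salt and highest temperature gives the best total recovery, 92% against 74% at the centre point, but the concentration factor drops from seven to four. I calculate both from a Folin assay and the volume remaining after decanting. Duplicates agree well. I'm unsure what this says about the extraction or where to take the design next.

Your retained phase has more than doubled in volume. If concentration factor is fractional recovery times starting volume over retained volume, you keep about 11% of the sample at the centre and 23% at the corner. At fixed surfactant, salt and heat normally shrink that phase, so I suspect retained water, whose polyphenols would also inflate recovery.

- Most likely, dense brine makes the phase settle poorly, float, or possibly sit between two aqueous layers. Decanting can then leave water underneath, inflating the volume equally in both duplicates. Repeat both conditions in graduated tubes, and count and read the layers before pouring. Remove the water by syringe, including any below the viscous phase, before measuring.
- If that corner also has more surfactant, the extra volume may be real. Compare runs at equal surfactant.
- Salted-out solids or oil may add bulk. Look for them in a surfactant-free tube, and clarify the feed first if they appear.

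Retained water alone would only lift recovery to about 78%, so the gain may be largely real. Check it with matched surfactant and salt blanks and standards, since turbidity can inflate Folin readings, and assay the aqueous phase to close the mass balance.

If careful separation restores the concentration factor, keep the corner. Otherwise, add points at high temperature with moderate salt, and at lower surfactant, then maximise concentration factor above a recovery floor such as 85%. Model phase volume as its own response.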